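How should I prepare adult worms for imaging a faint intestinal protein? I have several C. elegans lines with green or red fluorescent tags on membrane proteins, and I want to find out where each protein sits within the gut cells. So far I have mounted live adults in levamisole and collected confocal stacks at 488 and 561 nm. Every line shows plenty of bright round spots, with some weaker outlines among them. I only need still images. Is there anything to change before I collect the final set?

Best answer: Many of those spots are probably autofluorescent gut granules, which longer exposures will brighten along with your tag. Briefly fix the worms in 95°C water. This nearly eliminates gut autofluorescence at both your wavelengths, while GFP, YFP, mCherry and mScarlet can stay fluorescent.

First check how each protein is attached. Reporters anchored in plasma, nuclear or autophagic membranes generally keep their brightness and position. Soluble, peripheral membrane, nuclear interior and mitochondrial reporters, even inner membrane ones, dim or become disorganized, so image those live.

Treat these handling details as starting points.

1. Rinse day-one adults in S medium and leave them in a minimal volume in a 1.7 ml polypropylene tube. Omit levamisole, which can cause elongated nuclei during fixation.
2. Add about 1 ml of water preheated to 95°C.
3. Cool promptly, let the worms settle, and return them to S medium. Test exposures from a few seconds to a minute, and use the shortest that clears the granules.
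4. Mount on a grooved 10% agar pad trimmed smaller than the coverslip, and seal with beeswax. Spare worms keep for months at 4°C with sodium azide.
5. On the same day, image fixed worms and live siblings in 3 mM levamisole, using identical acquisition and display settings. Include untagged worms in both conditions.
6. From the untagged worms' mean intestinal intensities, calculate (fixed − background)/(live − background). It should be far below one.
7. For every tagged line, compare live and fixed brightness and pattern in granule-free regions. A reporter can stay bright yet lose its organization.

Do those checks, because the evidence is thin, the mechanism is unknown, and blue autofluorescence is untested. Heat also rounds the ribbon-like lumen and appears to collapse the excretory canal. Study those shapes live, and verify any apical-to-basolateral ratio against live animals in matched optical sections.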